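Single-molecule colocalization is meant to reveal which DNA sequences a protein binds. Each tethered DNA is located by a dye before labelled protein is added. That dye can attract the protein's label, however, so binding appears more frequent and less selective than it is.

Fluorescence imaging of peptide fibers has a related weakness. Two building blocks can seem more or less thoroughly mixed depending on which carries which dye, probably because the dyes alter the forces between them. In either method, the result partly describes the label.

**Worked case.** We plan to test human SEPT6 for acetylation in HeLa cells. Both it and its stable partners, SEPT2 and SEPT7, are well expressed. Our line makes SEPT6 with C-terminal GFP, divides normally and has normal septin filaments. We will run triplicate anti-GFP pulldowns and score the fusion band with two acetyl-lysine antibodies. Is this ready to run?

Once again, the only molecule scored carries something extra that could change its contacts. SEPT6 corresponds to the DNA or peptide, and GFP to the dye, although the mechanism need not match. In the yeast septin Shs1, C-terminal GFP removes much of the acetylation signal. If SEPT6 responds likewise, a blank band would conceal a real modification.

Revise the plan, because a terminal tag can suppress modification despite normal growth and assembly. Use cells with untagged SEPT6 and a tagged partner, such as SEPT2. Confirm recovery, gel separation and band identity, then measure acetylation per unit of native SEPT6. Accept the original fusion for later work only if it matches that value.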